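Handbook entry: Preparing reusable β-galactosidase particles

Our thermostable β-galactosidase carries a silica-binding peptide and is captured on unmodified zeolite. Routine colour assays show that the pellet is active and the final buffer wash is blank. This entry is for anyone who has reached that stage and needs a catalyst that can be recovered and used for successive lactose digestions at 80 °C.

An active pellet and a blank wash arise whenever the peptide binds, but that binding is reversible. Zeolite offers no amines to glutaraldehyde, so permanent retention depends on joining the proteins into a network. The customary 0.5% does this poorly in a short, cold reaction. Expect it to retain only about half as much activity after elution as 10% does.

1. Load about 20 µg of enzyme onto 5 mg of zeolite. Wash with 50 mM phosphate, pH 6, to remove unbound protein. Prepare a second pellet to leave uncrosslinked.
2. Resuspend the first pellet in 100 µL of 10% glutaraldehyde, working in a fume hood. This choice matters most, since even 3% can leave enzyme removable. Stock volume equals final volume × target concentration ÷ stock concentration, giving 40 µL of 25% stock plus 60 µL of buffer.
3. Rotate for 1.5 hours at 4 °C. Wash three times with 500 µL of buffer to clear excess reagent.
4. Treat an aliquot of each pellet with 1 M betaine, pH 6, for three five-minute rounds at room temperature. Betaine displaces the peptide, so the control should give up its enzyme.
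5. Assay starting material, eluates and particles to locate any missing activity. Active eluates call for more crosslinking, whereas a reduced total suggests inactivation or hindered diffusion.
6. Run repeated lactose digestions with both preparations, because uncrosslinked enzyme sometimes performs better in early cycles. Crosslinked particles form clumps tens of micrometres across, which are easier to collect but may limit substrate access.

Support for 10% comes from only a few glycosidases, and it may not be optimal. Use it if you can make just one batch. Otherwise, test 0.5% to 10% and adopt the lowest level that prevents elution while preserving activity. Titrate again for fragile enzymes, aminated carriers, or longer, warmer or more alkaline reactions.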